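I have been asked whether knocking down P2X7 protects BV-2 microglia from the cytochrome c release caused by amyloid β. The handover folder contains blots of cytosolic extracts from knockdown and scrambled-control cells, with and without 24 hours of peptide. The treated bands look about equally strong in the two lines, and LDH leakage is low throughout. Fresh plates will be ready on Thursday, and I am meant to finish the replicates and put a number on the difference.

Those bands show only the released protein that stayed inside the cells. Amyloid-treated microglia appear to export cytochrome c in microvesicles, with loading dependent on P2X7. My control line could be releasing more and exporting more, which would flatten or even reverse the difference. Dividing cytosol (C) by cytosol plus mitochondria (M) still omits the exported protein. Low LDH is no reassurance, because intact cells shed vesicles.

So I need to measure what the mitochondria lose against each line's own untreated control, and nobody must discard Thursday's medium.

1. I will spin the medium from every treated and untreated well at 800 × g for 10 minutes at 4°C, adding the pelleted cells to the adherent harvest.
2. I will collect vesicles (V) from the supernatant at 10,000 × g, trying 30 minutes first, then lyse them and add 1 µg of carbonic anhydrase as a loading standard.
3. I will count the cells and fractionate them with digitonin titrated for each line.
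4. I will blot known cell equivalents of M, C and V, and divide M by VDAC to get m, provided amyloid leaves VDAC unchanged.
5. For each line, I will calculate L = 100 × (1 − m_treated/m_untreated).
6. I will report L(control) − L(knockdown) in percentage points, with a confidence interval across independent experiments and with C and V alongside.

Degradation or reduced synthesis could also lower M, so I need to see whether gains in C and V cover the loss. If they do, the change in (C + V)/(M + C + V) should give the same ranking. Otherwise, I will assay the leftover medium and call L net depletion.

The evidence for export is narrow and semiquantitative, so my own vesicle blots matter. I will probe them for mitochondrial markers too, in case mitochondria or apoptotic bodies came down. Total vesicle protein cannot tell me about cargo.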